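A secretion assay is meant to tell us what fraction of their hormone cultured gut glands release. In magnesium-free buffer they can detach, probably because their adhesion proteins need magnesium. If this happens during stimulation, less hormone is recovered from the cells left on the dish, which can inflate the fraction apparently secreted.

Another assay counts dark patches in fluorescent gelatin as digestion by cancer cells. Cells depleted of the kinase Pyk2 can tear the coating, probably by pulling harder, and the tears get counted too. Both assays mistake displacement for biology.

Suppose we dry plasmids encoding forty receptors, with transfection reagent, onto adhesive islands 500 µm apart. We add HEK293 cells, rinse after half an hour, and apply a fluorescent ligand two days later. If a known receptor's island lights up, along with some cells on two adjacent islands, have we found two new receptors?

Not yet, because liquid sweeps over a fresh deposit whose position is its only label. Whatever is loosely held can move, carrying its signal along. Our spots and settling cells correspond to the gelatin and glands, and strays could make inactive neighbours look like binders.

For plasmids this is a suspicion. On dried lentiviral arrays, rinsing before seeding or after HEK293 attachment can increase mixing, while undisturbed vector largely stays put. So seed an unrinsed array, allow 30 minutes at room temperature, and incubate in the same medium. Compare it with a rinsed twin, including blank islands. Real binders should survive the change.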